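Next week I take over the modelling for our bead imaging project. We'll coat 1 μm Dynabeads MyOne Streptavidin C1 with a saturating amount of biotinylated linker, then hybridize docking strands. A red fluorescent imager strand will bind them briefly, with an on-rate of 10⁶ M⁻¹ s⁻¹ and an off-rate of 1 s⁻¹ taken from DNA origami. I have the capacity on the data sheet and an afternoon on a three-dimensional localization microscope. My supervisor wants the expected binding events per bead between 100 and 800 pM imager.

The site number will dominate my answer, and I need to measure it. With this bead and loading order, DNA-PAINT, which counts sites from brief imager visits, finds about a thousand times fewer than nominal capacity. Extra linker, sonication and fresh beads don't close that gap.

1. I'll image the batch and a noncomplementary control with inclined (HILO) illumination and an astigmatic lens to cover whole beads. I'll start with 500 pM imager and 100 ms frames for 30 minutes, diluting if spots overlap.
2. I'll isolate each bead's localizations by DBSCAN clustering, exclude misshapen clusters and report the fraction of beads indistinguishable from background.
3. I'll merge localizations in consecutive frames into events, splitting groups farther apart than the mean lateral uncertainty. Subtracting control background gives E events per bead.
4. I'll estimate N ≈ E/(k_on × c × t), where c is imager concentration and t is duration. The starting settings give E/0.9.
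5. I'll simulate binding for a range of N with our two rate constants and select the value that reproduces each bead's E. On these beads, that count stays consistent across imager concentrations and when the movie is halved.

Slower binding or missed events would lower N without spoiling that consistency, so its absolute accuracy is unproven. I'll call it origami-equivalent accessible sites.

If N is far below capacity, as I expect, I'll also assay docking strands in bulk to measure total loading. Crowding is one possible cause, and poor coupling for other reasons is another. With low loading, I'd try preformed duplexes first. With high loading, the gap lies in access, kinetics or detection, so I'd try less linker or a longer spacer and recount.

My supervisor will get predictions for 100 to 800 pM simulated with the measured N and the same on-rate.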